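A neurobiologist would naturally assume that a protein fragment suitable for a one-day experiment will serve for three. Yet the fragment used to dislodge the scaffold AKAP9 reduces neuronal survival during long recordings, possibly by accumulating at the Golgi. Dying neurons then inflate the apparent block of axon growth.

An islet biologist might equally trust streptozotocin to kill only beta cells, whose glucose transporter admits it. In culture, a modest increase in dose kills nearly all their neighbours too, and nobody knows why. The mechanisms may differ, but both tools keep their specificity only within limits of time or dose.

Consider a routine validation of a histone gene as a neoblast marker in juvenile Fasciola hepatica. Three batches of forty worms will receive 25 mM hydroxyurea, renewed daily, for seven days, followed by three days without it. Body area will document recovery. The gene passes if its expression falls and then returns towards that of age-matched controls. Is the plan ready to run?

The pass criterion requires cells to emerge unharmed from an exposure that is both long and strong. Such exposures can disable what they were meant to pause. The week corresponds to the extended recording, the concentration to the excessive islet dose, and the neoblasts to the casualties, though their death is unproven. A valid marker would probably fail.

The plan needs changing, because this arrest cannot be assumed to reverse. Three days after washout, body area has risen by about a fifth, yet nuclei labelled with the DNA precursor EdU remain scarce. A neoblast-specific transcript should accordingly remain low.

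Judge recovery with a final 24-hour EdU pulse, and measure nanos and argonaute at both harvests. Pass the gene provisionally if it falls and stays down with them. Retain the rebound criterion only if a pilot identifies a milder exposure after which labelling comes back.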